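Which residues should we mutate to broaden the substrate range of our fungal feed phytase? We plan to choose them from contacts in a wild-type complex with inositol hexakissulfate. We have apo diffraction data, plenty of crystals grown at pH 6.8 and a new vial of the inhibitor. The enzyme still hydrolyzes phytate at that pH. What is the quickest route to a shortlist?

Your shortlist needs an occupied site, and phytate turnover does not promise one. A sulfated mimic can lose around a hundredfold in potency across 2.5 pH units, so soaking in mother liquor may show nothing. Evidence is limited, so check your enzyme by measuring IC50 at fixed substrate from pH 6.8 to well beyond its optimum. Soak crystals at the most inhibitory pH they tolerate, in fresh, concentrated buffer with nearly saturating inhibitor. Maintain all three during cryoprotection. Pick contact residues only once an omit map shows the complete ligand.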